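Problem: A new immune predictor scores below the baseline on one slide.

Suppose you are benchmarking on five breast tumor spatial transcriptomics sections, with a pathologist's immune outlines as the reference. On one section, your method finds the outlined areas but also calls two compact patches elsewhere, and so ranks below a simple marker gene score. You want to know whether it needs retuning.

Possible cause: Breast cancer outlines can omit whole infiltrates, which turns correct detections into false positives. Your two patches may be examples.

Action: Leave the outlined positives alone and arrange a blind regrading. Pick the unmarked spots whose predicted immune proportion lies beyond the upper quartile by over 1.5 times the interquartile range. Pool them with an equal count of random other spots from that section and with outlined spots. Have a second pathologist assign low, middle or high infiltration (1–3) to a 100 × 100 micron H&E crop of each, without access to groups, predictions or outlines. Apply a one-sided Wilcoxon rank-sum test of candidates against random spots, and see how candidates compare with outlined ones.

Next step: A confirmed omission does not by itself clear your method, which could also be worse elsewhere on the section. The first thing to try is masking the confirmed regions and rescoring both your method and the marker score. Postpone retuning until then, and aim it at whatever gap survives the masking.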